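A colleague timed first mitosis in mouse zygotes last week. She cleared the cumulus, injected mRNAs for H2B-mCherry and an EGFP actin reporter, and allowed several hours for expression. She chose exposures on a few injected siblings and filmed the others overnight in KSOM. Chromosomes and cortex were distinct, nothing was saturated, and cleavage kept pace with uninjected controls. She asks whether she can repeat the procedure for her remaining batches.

She can. The preparation issue worth considering in zygote movies arises when SPY555-DNA and SPY620-Actin are supplied in the medium. With those dyes, one laboratory reports much stronger labeling after the zona pellucida is dissolved with acid Tyrode's, and exposures may not carry over between intact and stripped embryos.

Her labels are proteins translated inside the cell from injected mRNA. Their brightness does not depend on uptake from the medium, so there is no labeling reason to remove the zona. Doing so would add acid exposure and leave the embryos sticky and harder to handle.

Her pilot also matched her experimental embryos, and her controls give no sign that injection or imaging delayed cleavage. She should keep the same mRNA concentrations, injection volume, expression time and acquisition settings. In each batch, she should confirm that metaphase chromosomes stay below saturation and include uninjected controls as before. She can then calculate each duration by subtracting the time of mitotic entry from that of anaphase onset, using the same scoring criteria throughout.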